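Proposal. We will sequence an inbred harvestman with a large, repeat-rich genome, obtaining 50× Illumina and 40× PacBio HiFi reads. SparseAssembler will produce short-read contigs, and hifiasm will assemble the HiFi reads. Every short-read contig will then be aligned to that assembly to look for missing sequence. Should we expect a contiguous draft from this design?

Review. An unsorted contig set from a repetitive genome, combined with long reads, recalls a known difficulty: ambiguous landmarks can mislead a program that uses them to decide what joins what. With shallow, noisy reads in DBG2OLC, collapsed repeats probably link unrelated reads. There, discarding tiny contigs and those outside the single-copy depth band can give a longer, more contiguous assembly.

That difficulty requires the contigs to guide the overlaps. Your long reads are deep and accurate, and will be assembled directly, which is the right treatment for such data. The contigs arrive only after the joins are made.

I would expect a contiguous draft, with breaks remaining at the longest repeat arrays. Assemble the HiFi reads as proposed, and align the full contig set, since any of its members might represent missing sequence.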